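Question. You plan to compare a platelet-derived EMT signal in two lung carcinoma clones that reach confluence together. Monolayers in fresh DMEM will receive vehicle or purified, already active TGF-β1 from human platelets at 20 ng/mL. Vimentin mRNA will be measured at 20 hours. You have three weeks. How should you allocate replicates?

Model answer. Unequal density might seem a concern, but the clones become confluent together.

Replication is useful only if the stimulus reaches the cells in working order, and a triggerable stimulus can be spent by its surroundings on the way. With intact washed platelets, DMEM's calcium can blunt EMT gene induction, probably through early activation. That calls for titrating EGTA, added just beforehand, since about 2 mM can help and over 3 mM can nearly erase the response.

This explanation requires platelets that have yet to fire. These wells receive only a purified, active protein, which works in ordinary medium. No preliminary chelation week is needed, so all three weeks can supply replicates. Run one independent passage each week, with both clones and both treatments in triplicate wells. Average those wells, treat passages as the replicates, and report baseline expression beside fold induction, using plain DMEM throughout.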